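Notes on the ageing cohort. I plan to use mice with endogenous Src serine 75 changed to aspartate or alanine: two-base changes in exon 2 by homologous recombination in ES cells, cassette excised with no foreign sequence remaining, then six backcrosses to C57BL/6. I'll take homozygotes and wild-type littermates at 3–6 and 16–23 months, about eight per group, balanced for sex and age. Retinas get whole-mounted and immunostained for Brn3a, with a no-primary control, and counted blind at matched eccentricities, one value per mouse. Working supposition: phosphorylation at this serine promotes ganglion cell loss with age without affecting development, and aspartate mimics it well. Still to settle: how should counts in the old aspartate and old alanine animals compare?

Old aspartate mice should have fewer Brn3a-positive cells than old alanine mice. Aspartate counts should also fall below those of wild-type littermates, while alanine counts should match or exceed wild type.

Aspartate supplies the loss-promoting signal on every Src molecule throughout life, whereas alanine prevents phosphorylation at that site. How far alanine exceeds wild type depends on how much phosphorylation-driven loss normally occurs by 16–23 months. If that is slight, those two groups will look alike. At 3–6 months, all genotypes should be similar, since development is unaffected and little loss has accumulated.

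Could the engineering alter Src dosage instead? These are two-base substitutions at the endogenous locus, with native regulation intact and no cassette left behind, so there is little reason to expect an expression change large enough to explain cell loss. Any effect on turnover from mimicking phosphorylation would be part of the mechanism under test. I will read a deficit that emerges with age in aspartate mice as support for the supposition.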